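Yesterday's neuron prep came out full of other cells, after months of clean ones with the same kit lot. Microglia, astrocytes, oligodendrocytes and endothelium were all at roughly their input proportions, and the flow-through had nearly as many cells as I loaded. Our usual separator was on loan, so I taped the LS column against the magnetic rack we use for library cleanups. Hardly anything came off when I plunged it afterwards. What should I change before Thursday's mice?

The magnet is almost certainly the problem. An LS column only captures labeled cells when it sits between the poles of a proper separator, which magnetizes its steel matrix. A cleanup rack is built for much larger beads, and its field is too weak across the column. Your labeled non-neuronal cells ran straight through, which explains both the input proportions and the empty eluate.

For Thursday, get the separator back or borrow a MidiMACS or QuadroMACS, and use a fresh LS column. A MiniMACS or OctoMACS will also work with MS columns, provided you adjust the volumes and split the sample to stay under ten million labeled cells per column. If you can't get either, move the mice to another day. Keep the kit lot, amounts and incubations as they were.

To check beforehand, run some spare cells labeled with suitable MicroBeads through a column in the borrowed separator. They should stay put until you remove the column and plunge it.

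On the day, count the input, flow-through and eluate before using the neurons. If retention is still poor, suspect a missed antibody cocktail or bead addition, and relabel the flow-through for a fresh column.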